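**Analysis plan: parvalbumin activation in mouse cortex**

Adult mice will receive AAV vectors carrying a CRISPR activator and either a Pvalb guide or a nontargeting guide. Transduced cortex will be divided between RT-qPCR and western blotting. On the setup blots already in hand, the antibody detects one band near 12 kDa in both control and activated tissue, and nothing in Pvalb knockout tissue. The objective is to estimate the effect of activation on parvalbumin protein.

**Choice of outcome.** We considered whether separate outcomes were needed for different bands. That need arises when several gene-dependent bands are present, because knockout validation does not ensure that each follows increased transcription. After Cnr1 activation in mouse neurons, for instance, the Immunogenes CB1 antibody can show a two- to fivefold gain in its weak ~45 kDa band with essentially none in its strong ~33 kDa band. The strong band or the total then conceals upregulation. Agreement between laboratories is mixed, so each system needs its own check. Our setup blots supply that check and show one band under both conditions. We will therefore use conventional densitometry.

**Measurement.** A lysate dilution series will define the linear range. An analyst blinded to treatment will measure the 12 kDa band, subtract background and normalize to total protein. Each value will be divided by the control mean on its membrane.

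**Inference.** We will compare log-transformed values by Welch's t-test, with the mouse as the unit, and report fold change with a 95% confidence interval. Transcript data will be compared for direction only.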